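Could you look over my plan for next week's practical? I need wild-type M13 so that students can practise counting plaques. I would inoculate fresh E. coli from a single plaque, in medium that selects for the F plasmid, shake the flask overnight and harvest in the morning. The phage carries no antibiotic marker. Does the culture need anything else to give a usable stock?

No, your plan is fine. Disappearance of unmarked M13 is a concern when infected bacteria go through repeated transfers without new hosts. You are harvesting after a single night, so there is no reason to top up with uninfected cells.

Grow the flask at 37 °C with good aeration, spin down the bacteria and filter the supernatant. Titre serial dilutions on a susceptible lawn as usual, then choose dilutions that will give the students countable plates. Refrigerate the stock and use it for the class.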